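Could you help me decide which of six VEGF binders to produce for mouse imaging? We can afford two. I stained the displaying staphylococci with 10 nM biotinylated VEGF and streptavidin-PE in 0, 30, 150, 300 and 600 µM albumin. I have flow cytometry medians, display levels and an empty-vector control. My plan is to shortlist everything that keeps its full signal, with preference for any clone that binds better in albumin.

Rerun the series before choosing, adding an unrelated VEGF binder that lacks albumin affinity at all five concentrations. High albumin can inflate binders' fluorescence without moving the empty-vector control, so a clone keeping its full signal could still be partly blocked.

Using background-subtracted, display-normalized values, divide each clone's with/without-albumin ratio by the reference's. Shortlist clones near one, and give no affinity credit for a shared increase. The effect is sparsely documented and this correction is unvalidated, so confirm your finalists against a second reference at similar VEGF occupancy.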